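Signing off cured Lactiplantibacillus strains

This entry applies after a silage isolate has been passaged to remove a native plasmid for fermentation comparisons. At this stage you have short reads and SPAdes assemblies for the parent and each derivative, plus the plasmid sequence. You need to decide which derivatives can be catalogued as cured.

1. Never sign off from an assembly. SPAdes can drop a fully sequenced plasmid from contigs and graph alike, mimicking a cure.
2. Map trimmed reads to plasmid and assembly together, because reads retain what assembly discards.
3. Calculate the plasmid's covered fraction and its median depth relative to the chromosome's. Nearly complete, parent-like coverage means curing failed.
4. Check weak signals by PCR on the sequenced extract, since a few cells may remain carriers.
5. Record "not detected in the reads" only when deep data match a plasmid-free control across plasmid-specific regions.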